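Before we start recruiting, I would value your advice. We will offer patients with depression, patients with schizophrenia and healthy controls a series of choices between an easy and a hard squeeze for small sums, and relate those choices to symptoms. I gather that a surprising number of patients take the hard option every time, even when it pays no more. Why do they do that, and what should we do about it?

The reason is not known. It may be something about the patients, such as settling on one simple rule, or the hard squeeze may just be too easy.

What it does to the results is clearer. In some samples, roughly one in four mostly medicated patients with either diagnosis does this, about three times the proportion in controls. In depression, they account for most of the patients' extra hard choices when hard pays nothing more, so averages wrongly suggest that patients in general are more willing. In schizophrenia, they can decide whether the group-by-reward interaction is significant, even with no significant difference at any one reward. Other labs' results are mixed, so establish what holds in your sample.

1. Flag everyone whose choices are all hard, and give the number and percentage in each group.
2. Using everyone, estimate each patient group's difference from controls at low reward, at high reward and in the change from low to high. Attach confidence intervals.
3. Repeat this without the flagged people, removing flagged controls too.
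4. Run the symptom correlations on both sets.
5. Compare the estimates and intervals. A smaller sample has less power, so significance can vanish while an estimate stays put.

You may find that the remaining depressed patients choose hard less often than controls at high reward. A hidden deficit is the likely reading, because anhedonia goes with somewhat fewer hard choices at high reward even when nobody is excluded. Yet discarding more top scorers from one group necessarily lowers its average, and your two analyses cannot tell you which is nearer the truth.

If flagged people are uncommon and evenly distributed, and the estimates are stable, report the counts with the full-sample results. In any other case, report the rates and both sets of results, and label a deficit that needs the exclusion as provisional.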